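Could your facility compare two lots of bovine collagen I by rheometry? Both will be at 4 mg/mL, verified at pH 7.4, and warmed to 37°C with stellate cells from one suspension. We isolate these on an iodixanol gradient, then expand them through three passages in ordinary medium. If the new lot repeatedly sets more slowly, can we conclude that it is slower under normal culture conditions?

Uneven neutralization is the usual suspect, but your pH measurements cover that. I also looked for a concentrated processing aid entering the assay, since these can alter the behaviour being measured. Ammonium sulfate used to preserve the protein PAI-1, for example, masks its sensitivity to copper, possibly by stabilising it.

Iodixanol can stop collagen gelling at only 3%, so cells taken straight from a gradient might make the conditions far from normal. However, it has to be present to act, and gelling ability returns on its removal. Three passages will have washed it away before your cells meet the collagen.

Yes, a reproducible delay would support your conclusion. Send both lots, and we'll run them as described.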